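Alkaline lysis is meant to release DNA quickly from tuberculosis cultures. Because it also pulls the strands apart, it looks useless for sequencing preparations that require double-stranded DNA. After precipitation and bead clean-up, however, some such extracts sequence about as well as conventional ones. Why enough usable DNA remains is unknown.

Similarly, biochemists add the detergent Empigen to leave only proteins bound directly to RNA. The exon junction complex defeats this expectation by locking around the strand, so that capturing even an outer subunit recovers the RNA.

The mechanisms need not be alike. What recurs is that a treatment's reputation overstates how much signal it removes.

Exercise

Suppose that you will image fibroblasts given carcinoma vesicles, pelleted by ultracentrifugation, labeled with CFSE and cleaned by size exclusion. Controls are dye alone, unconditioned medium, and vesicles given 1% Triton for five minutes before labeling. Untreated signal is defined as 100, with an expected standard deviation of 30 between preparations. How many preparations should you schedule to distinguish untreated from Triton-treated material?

Solution

The calculation needs an effect size, and it is tempting to use 100 because detergent supposedly erases the signal. Triton stands where alkali and Empigen stood, and dye-binding particles stand for the surviving DNA or complex. Resistant vesicles or protein aggregates could each give puncta, and their contributions are unknown. The treated value can lie near 100 even with low dye-only and medium-only wells. A design sized for complete loss would then be too small to resolve a partial one.

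No number is justified yet, because this control cannot be presumed blank. First verify destruction and removal by comparing the eluates' particle counts, fluorescence and electron micrographs. Run a dilution series to confirm that imaging would detect a substantial loss. Then dose equal volumes from equal starting material, and estimate 100 × (treated − dye-only) / (untreated − dye-only). Choose the number of independent preparations from that pilot residual and its variability.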